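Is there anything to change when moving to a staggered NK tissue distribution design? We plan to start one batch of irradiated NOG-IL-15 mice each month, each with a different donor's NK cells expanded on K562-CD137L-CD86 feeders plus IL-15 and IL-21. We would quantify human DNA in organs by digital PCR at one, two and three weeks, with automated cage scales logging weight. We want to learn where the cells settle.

Wash every batch of cells and culture it without cytokines for the last 2–4 days of the roughly two-week expansion. Pick one duration, say three days, and use it each month.

Your schedule and readout leave the cells and host unchanged, so the usual problem applies. Injecting straight from IL-15 and IL-21 brings on weight loss after 24–48 hours. Its severity depends on the donor, which means an uneventful first month could be followed by very sick mice in the second. Resting prevents the loss, and persistence at three weeks is at least as good.

Have the scales capture a pretransfer baseline, review the readings daily for at least three days, and follow your humane endpoints. Put irradiated vehicle mice in each batch too, since protection hasn't been shown for all donors. A similar drop in those controls means you should examine irradiation or handling. A drop only in cell recipients makes a longer rest or a new donor the first thing to try. With steady weights, collect the organs on schedule.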